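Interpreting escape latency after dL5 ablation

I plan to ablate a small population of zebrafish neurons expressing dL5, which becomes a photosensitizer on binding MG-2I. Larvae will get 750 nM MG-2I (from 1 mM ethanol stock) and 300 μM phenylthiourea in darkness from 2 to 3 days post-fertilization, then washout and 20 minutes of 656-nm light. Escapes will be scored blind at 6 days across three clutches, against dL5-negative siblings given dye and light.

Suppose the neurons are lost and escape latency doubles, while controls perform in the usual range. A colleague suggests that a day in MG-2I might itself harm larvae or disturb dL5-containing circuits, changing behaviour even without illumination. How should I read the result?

The dL5 method was first worked out largely in cultured cells, and it relies on dye and light reaching the target, free dye being nearly inert, and the bound complex doing little in darkness. Your larvae are thicker and will retain some pigment with phenylthiourea started at 2 days, but the loss of the neurons shows that access was adequate.

Unlike a culture, a larva has developing circuits that a day of chemical exposure could disturb without killing anything. However, your dL5-negative siblings go through the same MG-2I, phenylthiourea, 0.075% ethanol and illumination. General toxicity large enough to double latency would show in them, and they perform normally.

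Those siblings can't test the narrower possibility that the dye–dL5 complex disturbs the neurons carrying it. Binding is tight, so some dye will outlast the washout. But dL5 is an antibody-derived binder with no channel or signalling activity, and the complex needs light to make singlet oxygen. Loading takes place in darkness, and ordinary room light afterwards supplies far less far-red intensity than an ablation lamp. More importantly, the complex is confined to the expressing cells, and your target neurons are gone when you test. To mislead you, it would have to cause a lasting defect elsewhere in the circuit, sufficient to double latency three days later, while the actual loss of those neurons did little. That is unlikely.

I would read the doubled latency as a consequence of the ablation, showing that these neurons are needed for normally fast escapes at 6 days, whether directly or through their support of the maturing circuit. A dL5-positive group given dye without the 656-nm exposure would be a cheap way to answer your colleague. I would expect it to keep both its neurons and its normal latency.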